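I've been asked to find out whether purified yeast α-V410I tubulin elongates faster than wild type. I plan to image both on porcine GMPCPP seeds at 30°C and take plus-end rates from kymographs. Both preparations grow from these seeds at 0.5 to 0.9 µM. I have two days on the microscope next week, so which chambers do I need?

My one hesitation is that a mutant that favors assembly can be perfectly active and still give no usable seeded growth at the concentrations that suit wild type. Yeast β-T238A is like that: it nucleates excessively and has to be measured about threefold lower, where wild type won't grow. If I didn't know where my mutant grew, I'd begin by diluting it well below the wild-type range, and I'd try mixing it with wild type if no concentration worked.

But I do know where it grows. V410I elongates from these very seeds over the same range as wild type, so a search at lower concentrations would answer nothing I need to ask. Mixing the proteins would only give me the rates of a mixture when I can have those of the mutant itself.

I'll run each protein pure at 0.5, 0.7 and 0.9 µM, with the same buffer and seed batch, and repeat those six chambers on the second day. Then I'll compare the rates directly at each concentration and fit them against concentration as usual.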